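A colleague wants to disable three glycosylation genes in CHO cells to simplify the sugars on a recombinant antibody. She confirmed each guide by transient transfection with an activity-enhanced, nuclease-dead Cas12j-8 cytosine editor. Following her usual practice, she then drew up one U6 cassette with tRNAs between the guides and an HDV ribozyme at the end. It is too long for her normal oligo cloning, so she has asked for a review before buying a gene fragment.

The first construct to try is a shorter one. Her design assumes that a protein with no RuvC activity needs help releasing its guides. Cas12j does need RuvC for processing in a test tube, but in HEK293T cells the dead, enhanced editor uses an unadorned three-guide array roughly as well as individual guides. The terminal ribozyme also appears dispensable.

She should follow U6 with repeat, first spacer, repeat, second spacer, repeat, third spacer and terminator. With 36-base repeats and 18-base spacers, that comes to about 170 bases before overhangs.

The evidence is narrow and does not cover hamster cells, so she needs her own check. She should transfect replicate CHO wells with the array, each single guide, or a mix of the single-guide plasmids, holding editor and total guide DNA constant, and then compare editing at the same cytosines. An array that equals the mix is ready to use. If it alone falls short, she can try another spacer order, a closing repeat or the ribozyme, and then tRNAs. None is a proven remedy.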